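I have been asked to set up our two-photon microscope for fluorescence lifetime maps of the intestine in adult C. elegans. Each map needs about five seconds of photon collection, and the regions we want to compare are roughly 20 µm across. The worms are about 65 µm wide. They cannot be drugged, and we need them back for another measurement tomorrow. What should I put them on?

Photons must keep coming from the same place. In 30% w/v Pluronic F127 alone, I should expect about 120 µm of travel per map, and 40 µm spacers would leave about 24 µm, a whole region's width. Reaching 1–2 µm takes friction from flattening adults to half their diameter or slightly less. So I will mix 30 µm polystyrene beads into cold F127, press the coverslip onto them, and let it set near 25°C. Worms tolerate ten minutes of this well. Since labs report mixed results, I will track mid-body landmarks first.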